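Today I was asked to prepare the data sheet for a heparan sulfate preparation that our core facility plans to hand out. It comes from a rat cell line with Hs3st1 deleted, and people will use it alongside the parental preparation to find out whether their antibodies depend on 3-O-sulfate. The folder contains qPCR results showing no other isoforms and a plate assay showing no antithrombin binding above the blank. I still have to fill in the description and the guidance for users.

I cannot describe this as free of 3-O-sulfate. Nothing in the folder measures motifs that antithrombin ignores, and missing transcripts do not prove that those motifs are missing. Well over half of the original modification might be in the vial. An antibody against a surviving motif would bind both preparations, and its owner would wrongly decide that 3-O-sulfate was irrelevant.

The evidence for such a large remainder is limited and may not carry over to rat cells, so I want numbers for these lots. I will mix an aliquot of each with carbon-13 standards spanning several 3-O-sulfated motifs, then treat with heparin lyases I and II. After adding labeled disaccharides and tagging with 2-aminoacridone, I will run LC-MS/MS. Our usual disaccharide program will not do, because many of the sites come through as tetrasaccharides. Each quantity is the standard's amount multiplied by the ratio of native to standard signal.

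The sheet will list every measured structure in both lots and note that others were not assayed. Until then, it will say, "Equal binding shows only that Hs3st1-dependent, antithrombin-binding sites are not required."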